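Can a machine grind worse by working faster? A freezer mill that pulverises dried root with a magnetically driven slug can leave coarser powder at top speed than at a middling one. Possibly the field reverses before the slug finishes its stroke, softening every blow.

Implant makers meet something similar. They grow water-loving polymer chains on gels to discourage scarring. A very short coat can prevent it, yet a thick one can provoke more than a bare gel, probably because it is rough. In both trades the benefit crests partway up the scale, and whoever tries only the top never sees the crest.

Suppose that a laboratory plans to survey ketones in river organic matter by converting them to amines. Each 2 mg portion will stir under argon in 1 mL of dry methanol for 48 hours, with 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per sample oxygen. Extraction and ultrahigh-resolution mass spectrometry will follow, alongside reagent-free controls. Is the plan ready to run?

It rests on one generous setting, with nothing milder for comparison. Such a choice assumes that surplus effort is merely wasted, when it can reduce the product. Here the reagent dose corresponds to mill speed or coating thickness, and amine formation to fine powder or a scar-free implant. An overshoot would make the river look poorer in ketones than it is.

The analogy only raises the question, but this reaction does peak at an intermediate dose, for unknown reasons. Expect the planned amounts to give about half the nitrogen-containing signal available from a fifth as much. The evidence comes from one river material, so the laboratory should bracket its own. Start with 10 equivalents of ammonium acetate, add 2 of cyanoborohydride after 30 minutes, and run fivefold lower and higher doses alongside. Keep the dose at which nitrogen-containing signal and extracted nitrogen both peak. For more conversion, stir for a week and accept that less carbon will be recovered.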